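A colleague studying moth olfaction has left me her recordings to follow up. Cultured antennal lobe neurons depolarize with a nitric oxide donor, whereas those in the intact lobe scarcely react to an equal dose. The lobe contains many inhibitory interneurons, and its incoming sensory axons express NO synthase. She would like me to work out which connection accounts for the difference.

Hunting for an inhibitory connection is the standard move, but it overlooks that those axons may already release enough NO to saturate the response. I will first pretreat lobes with an NO synthase inhibitor, alongside time-matched vehicle controls, and repeat her exact donor dose. Then I will compare the voltage changes, measured between spikes. If the culture response reappears only after inhibition, the lobe's own NO was probably masking it. Evidence for this is slim and from another animal, so I will let that test decide whether to start tracing connections.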